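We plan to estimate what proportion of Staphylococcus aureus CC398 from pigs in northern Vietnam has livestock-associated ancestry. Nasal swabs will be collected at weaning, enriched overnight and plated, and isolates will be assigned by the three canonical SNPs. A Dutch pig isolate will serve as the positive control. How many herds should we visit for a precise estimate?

Before calculating a sample size, notice that a whole category will be counted by a signature taken from one of its members. Members without that signature drop out of the count, and replication only makes the low figure more precise. Marine ecologists meet this when counting a diatom's symbiont by its orange glow. In some blooms it glows red, for unknown reasons, and occupied hosts look empty on filters.

Here the signature belongs to the livestock lineage prevalent in Europe and North America. The Dutch control will work even if every Vietnamese animal lineage is missed, so the estimate could be far too low.

Neighbouring China has a separate animal-adapted CC398 clade, including pig MRSA, that types as "human". For Vietnam this is only a suspicion, which a pilot should test. Build a recombination-masked core-genome tree from local pig and patient isolates, international references and Chinese animal genomes. Look for SNP-human isolates that cluster with animal isolates and lack a complete set of the immune evasion genes scn, chp and sak. Finding tet(L) would add support, although local markers may differ. If such a clade appears, assign isolates by clade, and calculate the number of herds from that proportion.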